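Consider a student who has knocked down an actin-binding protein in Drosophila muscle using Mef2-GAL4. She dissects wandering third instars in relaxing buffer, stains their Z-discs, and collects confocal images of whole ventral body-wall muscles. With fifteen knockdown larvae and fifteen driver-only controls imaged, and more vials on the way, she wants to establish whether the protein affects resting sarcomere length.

Sharing an instar does not make larvae the same size, and larger larvae tend to have longer sarcomeres. A knockdown that merely stunts growth could therefore seem to shorten them. At worst, a 10% size mismatch would shift an 8.5 µm sarcomere by about 0.85 µm, rivalling a real genetic effect.

The student should compare fibres of similar length. Using only consistently pinned VL3 muscles, she measures each from attachment to attachment and plots sarcomere length against that distance for each genotype. This check matters because the relationship has not held in every laboratory. Before the main comparison, she fixes a window where the groups overlap, perhaps 400–500 µm. She then averages eligible fibres per larva, confirms that fibre lengths are balanced, and compares genotypes, reporting exclusions. If the knockdown itself shortens fibres, she also reports unmatched results and body mass.

Her controls must lack Tubby, which shortens sarcomeres. She should also measure crawling, because reduced contraction can lengthen sarcomeres indirectly.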